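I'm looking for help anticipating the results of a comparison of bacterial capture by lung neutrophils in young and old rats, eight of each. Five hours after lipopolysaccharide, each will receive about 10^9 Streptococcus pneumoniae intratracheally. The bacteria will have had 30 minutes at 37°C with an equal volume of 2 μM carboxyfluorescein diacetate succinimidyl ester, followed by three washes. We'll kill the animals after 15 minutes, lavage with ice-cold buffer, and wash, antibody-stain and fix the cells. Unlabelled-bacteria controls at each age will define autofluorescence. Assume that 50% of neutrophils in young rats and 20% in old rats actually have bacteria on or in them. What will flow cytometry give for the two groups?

The diacetate form of the dye enters the bacteria, where esterases make it fluorescent and its succinimidyl group attaches it covalently to proteins. A neutrophil should therefore become bright when it carries labelled bacteria.

Could dye escape in the lung and stain neutrophils that have captured nothing? That would require a substantial supply of dye that can still enter cells and be retained. You start at only 1 μM after mixing, much of it reacts or hydrolyses during the 30 minutes, and three washes dilute the free remainder by several orders of magnitude. What leaks afterwards is mainly charged, deacetylated dye, which crosses membranes poorly. It has only 15 minutes in protein-containing lining fluid before the cells are chilled and washed. Any staining by that route should be negligible beside the signal from a bacterium.

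Your unlabelled-bacteria controls set the threshold separately for each age, so greater autofluorescence in old animals will not be mistaken for capture. Because you are counting bacteria either on or in the cells, surface-bound organisms are legitimate positives.

Flow cytometry should give about 50% fluorescent neutrophils in young rats and about 20% in old rats, with ordinary scatter between animals. That is a gap of roughly 30 percentage points, or 2.5 times the proportion in the young group.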